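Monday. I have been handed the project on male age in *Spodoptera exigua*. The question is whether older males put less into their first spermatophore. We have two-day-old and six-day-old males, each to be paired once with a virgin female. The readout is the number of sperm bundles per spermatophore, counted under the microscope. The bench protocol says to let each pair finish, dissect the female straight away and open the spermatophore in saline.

Does it matter that these form inside her? It would if I were assigning proteins to the male, because her secretions might survive rinsing. Then I would remove her five minutes into mating and let him complete the spermatophore outside, still expecting some cleavage, apparently by his own proteases. But I am counting sperm bundles, and a virgin female supplies none. Every bundle is his, whatever fluid surrounds it. I will follow the protocol as written, letting mating end naturally and dissecting at once, before sperm move off into storage.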